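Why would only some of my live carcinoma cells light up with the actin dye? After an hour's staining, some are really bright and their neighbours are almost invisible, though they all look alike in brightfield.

The likeliest reason is that some cells pump the dye out. Carcinoma lines often express drug efflux pumps such as P-glycoprotein unevenly, and live probes like SiR-actin are substrates, so neighbours with similar actin can look completely different.

The quickest test is to stain two wells, adding 10 µM verapamil alongside the dye in one. If the dim cells brighten within an hour or two, efflux is the cause. Verapamil also blocks calcium channels, and with SiR-actin it can make some lines, such as HeLa, bleb within an hour. If you keep it, use it in every condition and check shape and behaviour against unstained cells.

An hour may also be too short for even loading, especially in crowded patches. SiR-actin takes several hours, but it stabilises actin, and even 100 nM for six hours can cause aggregates and blebs, so avoid simply raising the dose or time. For live shape or movement, try the weaker-binding SiR-XActin, which loads faster and often more evenly, though you should check it in your line. Premix 0.5 to 1 µM in warm medium without verapamil, stain for two hours and leave it in during imaging.

If it's still patchy, fix a sister well and stain with phalloidin. Even staining confirms a loading problem, while similar patchiness suggests real differences in F-actin. Should the dyes fail or be unsuitable, Lifeact or F-tractin expressed at low levels avoids efflux altogether.

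Until then, don't read brightness as actin content or analyse only the bright cells, as they may be an unrepresentative subpopulation.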